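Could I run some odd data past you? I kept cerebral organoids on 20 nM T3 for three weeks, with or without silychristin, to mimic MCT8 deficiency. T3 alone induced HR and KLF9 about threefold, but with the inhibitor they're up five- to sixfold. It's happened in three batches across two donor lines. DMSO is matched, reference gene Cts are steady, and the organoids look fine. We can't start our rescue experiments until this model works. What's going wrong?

Your inhibitor may well be working. In brain organoids, weeks of silychristin with 20 nM T3 can raise HR and KLF9 above T3 alone, just as deiodinase inhibition does, so lower expression isn't a valid requirement for MCT8 blockade.

Judge the block by T3 depletion instead. Collect medium 48 hours after a complete change, including organoid-free wells, and measure T3 by ELISA or LC-MS/MS. Depletion is 1 − (T3 with organoids / T3 without), and should clearly fall with silychristin at matched organoid size and viability. With LC-MS/MS, also measure 3,3′-T2 and 3′-T1, using 30 µM iopanoic acid as a deiodinase inhibitor control. Reduced depletion with an unchanged balance suggests transport inhibition, while a strong shift towards T2 suggests deiodinase inhibition.

Why the transcripts rise is uncertain.

1. T3 may enter through other transporters and then be retained, since MCT8 also mediates efflux.
2. T3 may last longer in the medium, leaving more for cells that don't need MCT8. Daily feeds and larger volumes should then narrow the gap.
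3. Silychristin may alter cell composition or induce these genes independently, so include it without T3.

If depletion falls, start the rescues, using restored depletion as the readout for treatments that restore transport. Analogues that bypass MCT8 need a signalling deficit to correct. To look for one, run 0, 0.3, 1, 3 and 20 nM T3 with and without silychristin, preincubating for 24 hours and reading HR and KLF9 at 6 and 24 hours, though short exposures may give flat results. Use T3-free supplement from several days beforehand, as standard B27 contains it.

If depletion doesn't fall, or you can't get the deficit you need, confirm MCT8 expression and move to an SLC16A2 knockout or patient line, validating the readouts afresh.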